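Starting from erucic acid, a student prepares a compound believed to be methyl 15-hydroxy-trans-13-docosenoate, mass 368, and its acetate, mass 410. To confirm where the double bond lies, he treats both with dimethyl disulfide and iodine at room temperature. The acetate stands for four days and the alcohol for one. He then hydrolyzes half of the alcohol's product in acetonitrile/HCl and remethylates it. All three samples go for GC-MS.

**1. What should dominate the acetate sample?**

Expect two isomeric mono(methylthio) alkenes at 410 − 12 = 398. Allylic acetates favor substitution, so the familiar gain of 94 is the wrong first search. The chains flanking C13–C15 have masses of 99 and 213, and adding 86 gives the diagnostic ions, 185 and 299. Tris(methylthio) products at 492 stay minor despite the long reaction.

**2. Will the two alcohol samples look alike?**

They will differ substantially. The free alcohol mainly forms the ordinary bis(methylthio) adduct, mass 462. Acid hydrolysis destroys it, leaving mostly the thioethers of mass 398, with some dienes and tris compounds. He should seek the normal adduct in the unhydrolyzed half. Exact proportions are poorly established, so he should compare the two halves himself.

**3. Do ions at 185 and 299 prove the proposed position?**

They establish only the C13–C15 unit, because sulfur reaches both ends from a single precursor. He must hydrogenate a fresh portion over Adams' catalyst before any hydrolysis, acetylate the methyl ester, and read its alpha-cleavage ions. Oxygen at C15 would confirm a 13-ene.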